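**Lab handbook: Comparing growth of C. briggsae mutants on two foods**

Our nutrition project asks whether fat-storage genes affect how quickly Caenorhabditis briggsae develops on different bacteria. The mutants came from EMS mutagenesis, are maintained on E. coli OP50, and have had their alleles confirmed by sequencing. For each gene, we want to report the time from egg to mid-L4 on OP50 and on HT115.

Healthy growth on OP50 and a correct genotype do not establish that a line is clean. A background mutation can be nearly silent on OP50 yet severe on HT115, without any RNAi. The copper-importer mutation in *chca-1* carried by C. elegans RB2355 behaves this way, roughly doubling development time. The evidence comes from one stock of another species, so check our lines directly.

1. **Put bleached mutant and wild-type eggs on each pure food.** Use empty-vector HT115. Picked worms carry bacteria, and even 1% OP50 can mask a defect.
2. **Time development to mid-L4 at 20°C.** Use three replicates of over 50 animals, and allow at least five days so that slow animals are counted.
3. **Include an independent allele.** A CRISPR deletion in our wild type is best, because it lacks the EMS background. If a comparable null grows normally, suspect the original stock and consider replacing it.
4. **Outcross any stock you keep, and establish several homozygous lines.** A second mutation at recombination fraction r survives n selected meioses with probability (1 − r)^n. After six, that is about 2% if unlinked but 74% at 5 cM.
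5. **Retest every line on pure HT115, keeping siblings on OP50.** This step matters most, since growth on OP50 may reveal nothing. Keep lines that retain the allele and match the independent one. Normal homozygotes, or slow lines lacking the allele, indicate a separate cause. Uniform delay could still reflect linkage.
6. **If delay persists, try 10 µM copper chloride.** Rescue suggests copper deficiency without identifying a gene. Map and sequence the cause, confirm it by transgenic rescue, and genotype both loci to select recombinants. Routine supplementation would only conceal it.
7. **Set observation times last.** Report a diet effect as belonging to the intended gene when independent alleles share it and that gene rescues it.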